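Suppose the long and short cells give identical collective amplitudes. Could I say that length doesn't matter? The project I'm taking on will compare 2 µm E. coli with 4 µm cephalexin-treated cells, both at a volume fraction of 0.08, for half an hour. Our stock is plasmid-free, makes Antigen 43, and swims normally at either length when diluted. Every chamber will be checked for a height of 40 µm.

Very shallow chambers can erase a length difference, but that happens around 8 µm, and ours will be five times deeper. What bothers me is that a null result speaks about one variable only if nothing else has moved. I know how these swimmers behave singly, but a treatment can also alter how they behave in company, and two changes can offset each other.

Along with length, I may be changing adhesion. Cephalexin can make cells with Antigen 43 aggregate much more, and the cause hasn't been worked out. In a nonaggregating background, longer cells give weaker collective motion at this depth, though that rests on one strain. If clumps add correlated movement, which is plausible but unproven, they could fill the gap, and I'd dismiss a real effect of shape.

Equal amplitudes will mean little until I've excluded that, however healthy the diluted cells look. I'll put both preparations under the microscope after half an hour at 0.08. If I find clumping due to Antigen 43, I'll make the whole comparison in Δflu, which can't produce it. I'll need to see the untreated mutant behave like its parent in collective motion and chemotaxis, and the elongated mutant swim normally and stay dispersed for the full half hour, before I interpret the amplitudes.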